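To a chromosome biochemist, circular DNA that stays with the protein ring cohesin through cold salt washes looks safely loaded. However, an intermediate traps DNA before loading is complete, and it withstands the same washes. Only a tougher challenge, about an hour in warm, concentrated salt, reveals how much has gone all the way.

Any readout shared by finished and unfinished states can exaggerate completion, and we ask users to consider this when choosing a service.

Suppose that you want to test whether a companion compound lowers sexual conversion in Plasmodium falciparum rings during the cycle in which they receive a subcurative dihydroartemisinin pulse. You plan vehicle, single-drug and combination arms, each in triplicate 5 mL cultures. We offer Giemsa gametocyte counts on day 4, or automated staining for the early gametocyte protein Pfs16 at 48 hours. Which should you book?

The faster service detects something that cells may display whether or not they continue. It resembles the cold wash, while four days of development provide the tougher challenge. With staining alone, you could credit your compound with preventing a burst of conversion that never took place.

Dihydroartemisinin can raise the same-cycle Pfs16-positive fraction without detectably increasing developing gametocytes. This rests on little evidence, and its cause is unresolved, but it is enough for us to recommend the Giemsa counts.

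Add N-acetylglucosamine after washout, and bring smears from every arm on days 1 and 4. We count only unmistakable gametocytes, and report both gametocytaemia and 100 × day-4 gametocytaemia / day-1 parasitaemia. Because drugs can also kill or delay true gametocytes during the wait, use doses that most parasites survive and supply a later smear. If you order staining as well, we will mark any Pfs16 increase as unconfirmed unless morphology or an independent reporter, such as gexp02, agrees.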